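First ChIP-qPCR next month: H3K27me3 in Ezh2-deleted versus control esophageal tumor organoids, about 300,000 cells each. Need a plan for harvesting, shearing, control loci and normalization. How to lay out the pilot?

I would run two rounds: a shearing and antibody test on spare control organoids, then both genotypes side by side. About 100,000 cells per IP is workable for H3K27me3.

Remove the matrix with cold recovery solution, dissociate with trypsin and count. Fix in 1% formaldehyde for 10 minutes at room temperature, quench with 125 mM glycine, wash and snap freeze. Use low-binding tubes, since these pellets are easily lost, and confirm EZH2 and H3K27me3 loss by western on a parallel well.

Lyse in about 130 microliters with protease inhibitors. On a Bioruptor, try 5, 10, 15 and 25 cycles of 30 seconds on and off, aiming for 200 to 500 bp. Reverse crosslinks before sizing, and use a TapeStation or Bioanalyzer because a gel may show little.

Dilute SDS to 0.1% or less, save 10% as input, and divide the rest between H3K27me3, total H3 and IgG. Incubate overnight with about 1 microgram of validated antibody, such as clone C36B11 for H3K27me3, and capture with 10 to 15 microliters of magnetic beads. Wash with low salt, high salt, LiCl and TE, reverse crosslinks at 65 degrees overnight, treat with RNase and proteinase K, and purify into 40 microliters.

Try Hoxd10, Hoxc10 and Neurog1 as positive loci, with the Actb and Gapdh promoters as negatives. Hox and similar developmental promoters can keep H3K27me3 in Ezh2-null organoids despite global loss, so signal there does not mean the deletion failed. Which loci keep it in esophagus is uncertain, so add two or three likelier to lose it, ideally lineage genes that rise in your knockout organoids. Test 80 to 120 bp amplicons on input first, as tumors can carry deletions. Proceed when control positives are roughly tenfold above negatives.

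Report percent input, with H3 as a check on nucleosome occupancy. Avoid normalizing to IgG, which is noisy, or to a positive locus, which may also lose signal. For the definitive experiment, use three independent cultures and add equal Drosophila chromatin per cell before IP to correct for recovery. Some residual signal is expected, probably from EZH1.

If enrichment stays poor, switch to CUT&RUN on 50,000 to 100,000 unfixed cells.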